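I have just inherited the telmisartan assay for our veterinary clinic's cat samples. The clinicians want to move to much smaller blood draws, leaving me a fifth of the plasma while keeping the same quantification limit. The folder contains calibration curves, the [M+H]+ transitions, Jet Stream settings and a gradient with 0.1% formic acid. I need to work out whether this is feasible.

I need fivefold more response. I would instinctively keep the acid for protonation, but swapping it for 1 mM ammonium fluoride lifts most sartans around tenfold on this source. That could cover my shortfall, which a mere doubling would not. Acidic herbicides and perfluorinated acids in negative mode barely move, perhaps 20–40%, so they are no guide.

Telmisartan itself is not guaranteed that gain. I will inject 5 ng/mL replicates under both conditions, with a thorough flush between and wide windows, then take the ratio of mean areas and check signal-to-noise in plasma extract.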